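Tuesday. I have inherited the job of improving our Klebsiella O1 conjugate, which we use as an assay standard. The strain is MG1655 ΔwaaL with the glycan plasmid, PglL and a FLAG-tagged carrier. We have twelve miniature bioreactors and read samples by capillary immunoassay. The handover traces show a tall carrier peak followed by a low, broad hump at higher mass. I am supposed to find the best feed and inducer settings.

If I fill every reactor with this strain, I cannot see a limit imposed by the strain itself. MG1655 lacks O-antigen because wbbL is disrupted, and losing waaL only stops diversion into lipopolysaccharide. The remaining cluster could still interfere, perhaps through precursor competition, though the mechanism is unknown.

First I'll check which native genes remain and quantify our starting point. Peak areas can stand in for band intensities. With anti-FLAG detection in its linear range and the baseline subtracted, conversion is G/(G+U), taking the entire hump as G and the bare carrier peak as U. The hump must react with glycan serum and vanish without PglL. Some waaL-only systems convert very well, so nobody else's figure will do.

Next I'll immunostain a ligase-positive strain carrying our glycan plasmid. That will tell me whether the polymer is made, though not whether it transfers well.

If it is made and conversion is low, I'll remove wbbH through wbbL with Lambda Red and excise the marker before screening feeds. In a responsive system, that can take conjugate from a small minority of the carrier to most of it. I must keep wecA and precursor supply genes, and check whether our pathway borrows any of the five deleted enzymes, since losing one could hurt.

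Evidence across glycans is thin, so the first run will be parent against mutant in replicate vessels with identical plasmids. All will get 1 mM IPTG at OD600 0.6-0.8, then 10-12 hours at 30 °C.

Besides repeating the peak calculation, I'll assay purified conjugate sugar per litre, because making less carrier could flatter the ratio. Any column sizing will use pilot yields from the host I keep. If both strains stay poor, I'll turn to glycan supply and the balance of transferase and carrier expression.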